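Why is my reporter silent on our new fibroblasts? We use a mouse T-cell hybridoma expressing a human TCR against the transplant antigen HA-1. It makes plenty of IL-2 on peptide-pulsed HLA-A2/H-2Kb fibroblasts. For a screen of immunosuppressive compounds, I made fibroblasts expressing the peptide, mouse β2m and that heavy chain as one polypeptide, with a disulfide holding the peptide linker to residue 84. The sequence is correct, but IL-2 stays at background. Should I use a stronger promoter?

Redesign the protein first. Your pulsed control shows that the reporter works, whereas disulfide-trapped A2/Kb trimers containing mouse β2m can be entirely nonstimulatory. The familiar Y84A alternative carries the same risk.

Restore Y84, remove the linker cysteine, substitute human β2m and introduce H74L, counting from the mature heavy chain. That combination has the best support, though the evidence is slim and does not identify the decisive change. Confirm surface human β2m, then assay undiluted supernatants from HA-1 and irrelevant-peptide versions. If both remain silent, alter β2m species and groove residues independently.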